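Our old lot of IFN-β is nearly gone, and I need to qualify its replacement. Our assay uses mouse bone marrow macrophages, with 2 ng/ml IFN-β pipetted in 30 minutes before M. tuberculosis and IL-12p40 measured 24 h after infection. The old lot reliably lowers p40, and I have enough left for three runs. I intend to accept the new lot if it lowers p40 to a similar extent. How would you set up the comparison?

Run both lots side by side on the same macrophage preparation, with shared infected vehicle controls. This keeps variation between preparations from looking like a difference between lots.

Suppression would be the wrong acceptance criterion if the cells received IFN-β 8–12 h before infection, because that schedule can raise p40 despite increasing IL-10. Your 30-minute lead lies well within the suppressive window of 0–2 h. Your criterion is sound, and the schedule can stay as it is.

Decide beforehand how much difference between lots you can tolerate. Dilute both in the same carrier, dose replicate wells at 2 ng/ml, and infect and harvest them together. For each lot, divide treated p40 by vehicle p40. Roughly a third should remain, although your own records are the better benchmark. Check viability so that cell loss cannot pass for activity.

Use a fresh preparation for each of the three runs. Accept the replacement for this assay if the old lot behaves normally and the paired differences, allowing for their uncertainty, fall within your margin.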